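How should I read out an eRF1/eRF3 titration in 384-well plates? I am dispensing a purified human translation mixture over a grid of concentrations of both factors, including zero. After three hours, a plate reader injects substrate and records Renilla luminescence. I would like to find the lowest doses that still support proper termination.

Luminescence counts active enzyme, whether or not it ended at the intended stop. Over hours, ribosomes lacking release factors apparently read through, so even your zero wells may glow almost normally.

Use N-terminally tagged Renilla and blot samples across the grid, with and without RNase A. Longer bands that survive digestion suggest readthrough, whereas shifts that vanish indicate peptidyl-tRNA. Choose the lowest doses at which the normally sized share of product plateaus. Findings differ among laboratories, so first compare light and band sizes at zero and full dose.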